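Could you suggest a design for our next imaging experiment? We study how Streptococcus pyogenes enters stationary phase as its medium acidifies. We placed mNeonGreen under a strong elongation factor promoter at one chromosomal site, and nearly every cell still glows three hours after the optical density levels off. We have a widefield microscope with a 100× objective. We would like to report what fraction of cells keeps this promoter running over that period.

A quick count would mistake leftover protein for continued expression. A quick fix with the standard ASV degradation tag would mislead too, because in this species it makes even expressing cells almost invisible at single copy.

Instead, append the full S. pyogenes ssrA tag with its ending changed to LDD. Despite its reputation as a non-degradable control, it should give visible cells that fade by about half within three hours of synthesis stopping. That expectation has a narrow basis, so verify it in your strain.

Integrate untagged and promoterless controls at the same locus. Grow everything in RPMI-based defined medium, start near 300 ms exposures, and make sure growing LDD cells stand well above background.

If the strain is susceptible, give exponential cultures 100 µg/mL spectinomycin or water. Calculate k = −ln(F(t)/F(0))/t after subtracting background, and take ln(2)/k as the half-life.

Repeat that treatment at arrest, when decay may differ, and image hourly. Silent cells will dim without going dark, so attribute brightness to continued expression only where untreated cells exceed the blocked distribution.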